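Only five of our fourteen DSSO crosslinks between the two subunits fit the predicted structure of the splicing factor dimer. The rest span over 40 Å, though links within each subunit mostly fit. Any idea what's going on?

My best bet is that the subunits are folded correctly but the predicted interface is wrong, since the links within each subunit mostly fit. DSSO should span up to about 30 Å between alpha carbons. Check ipTM and interchain PAE, then map the links onto every model. If the nine violations point to one alternative contact patch, dock the subunits in HADDOCK with 30 Å upper bounds, or try AlphaLink2, holding back a few links for validation.

The next possibility is flexibility, which is common in splicing factors. If the violations involve low-pLDDT regions or one hinged domain, your core interface may be fine. Set aside links in disordered stretches and model mobile domains separately.

False identifications also concentrate among intersubunit links, so filter these separately at 1% FDR and inspect the spectra for DSSO signature doublets and good fragmentation of both peptides. Finally, links may come from larger oligomers. Check by mass photometry or SEC-MALS, and if necessary repeat at lower concentration and analyse only the dimer band. If this is a homodimer, score each link by its shortest possible chain assignment.

DisVis is the quickest way to test whether one rigid arrangement can satisfy all fourteen. If none can after filtering, consider multiple states, and test the candidate interfaces by mutagenesis or HDX-MS.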